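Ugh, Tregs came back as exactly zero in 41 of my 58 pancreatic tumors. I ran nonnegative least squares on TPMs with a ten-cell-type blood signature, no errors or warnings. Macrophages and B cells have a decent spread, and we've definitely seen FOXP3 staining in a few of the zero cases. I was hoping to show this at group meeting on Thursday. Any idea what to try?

Those zeros most likely mean that Tregs are below what your fit can resolve. They are scarce and resemble other CD4 cells, so nonnegative least squares readily gives their signal to a neighbor and returns exactly zero, even when staining finds them.

Before Thursday, I would try these in order:

1. Average the z-scored log2(TPM + 1) values of FOXP3, IL2RA, CTLA4 and CCR8, and compare with your estimates. Decent expression in the zero cases points to misassignment, while only a handful of raw reads points to a detection limit that refitting won't fix.

2. If it is misassignment, sum Tregs with the other CD4 estimates, which should give a steadier number.

3. Run quanTIseq through immunedeconv on unlogged TPM with tumor = TRUE. Your blood signature has nowhere to put tumor and stromal signal, whereas quanTIseq allows an uncharacterized fraction. It can still confuse Tregs with other CD4 cells, so check it against the marker score.

For the meeting, show total CD4 estimates and the Treg marker score, highlighting the stained cases, and label the 41 zeros as unresolved. Avoid splitting tumors into Treg positive and negative groups. If Tregs are central to the project, quantitative FOXP3 staining is the fallback.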